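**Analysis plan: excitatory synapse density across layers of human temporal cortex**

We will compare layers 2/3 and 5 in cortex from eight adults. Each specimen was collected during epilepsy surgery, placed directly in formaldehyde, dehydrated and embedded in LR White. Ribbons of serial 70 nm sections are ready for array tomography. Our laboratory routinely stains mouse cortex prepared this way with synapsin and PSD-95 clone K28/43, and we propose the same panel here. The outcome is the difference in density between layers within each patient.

**1. Match the antibody to the tissue's history and processing.** K28/43 loses nearly all specific labeling in resin-embedded autopsy cortex and labels nonspecifically after osmium. Either condition would call for screening sibling clones on the study material. Our specimens are all surgical and were embedded without osmium, conditions in which K28/43 works well. We will therefore use the established panel and protocol.

**2. Set the dilution.** We will run our routine titration on spare ribbons from several patients, alongside synapsin and an independent PSD-95 antibody. Puncta should generally persist across sections, sit beside presynaptic labeling, and avoid nuclei and inhibitory synapses. The chosen dilution will then remain fixed.

**3. Stain and image.** Both layers from each patient will be stained in the same batch, with a nuclear counterstain, and imaged at identical settings. Fields will be chosen by laminar position without viewing the PSD-95 channel.

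**4. Prepare the volumes.** We will align the serial images and mask cell bodies, vessels, folds and autofluorescent lipofuscin. The analyzed volume is the unmasked area, summed over all sections, multiplied by 0.07 µm.

**5. Count synapses.** An excitatory synapse will be defined as a PSD-95 punctum that spans at least two consecutive sections and adjoins synapsin. An analyst blind to layer will apply the same detection rules to every stack. Density is the count divided by the analyzed volume.

**6. Compare layers.** We will average the fields to obtain one density per layer per patient, then report the mean paired difference with its 95% confidence interval. The patient is the unit of replication.

**7. Confirm and report.** As with any density difference, we will reproduce a lower value with a second clone before interpreting it biologically. The K28/43 counts will be the primary result, reported with the tissue source and processing.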